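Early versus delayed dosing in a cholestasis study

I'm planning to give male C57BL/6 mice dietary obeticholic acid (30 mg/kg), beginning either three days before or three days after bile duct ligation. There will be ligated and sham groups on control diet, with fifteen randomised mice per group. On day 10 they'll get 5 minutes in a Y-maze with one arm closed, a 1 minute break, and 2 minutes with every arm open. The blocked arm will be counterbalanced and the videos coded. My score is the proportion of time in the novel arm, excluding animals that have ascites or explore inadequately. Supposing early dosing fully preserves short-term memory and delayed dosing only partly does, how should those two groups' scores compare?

I expect a mouse that remembers the two familiar arms to favour the newly opened one, so better memory should raise the score. A one-minute break makes this an easy test, but the mouse still has to retain where it has been.

My main hesitation is that ligated mice are lethargic, and treatment could change their activity. However, the score is a proportion, so moving less does not in itself lower it. Fatigue would have to leave mice sitting in the start arm or barely sampling the maze, and those animals are excluded. Among adequate explorers, I would expect more noise without enough bias to reverse the ranking, and arm entries from the videos will show whether activity is comparable.

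The exclusions could also remove more sick mice from the delayed group, making it look better. That would probably narrow the gap, so I would report exclusions by group.

On the stated supposition, early-dosed mice should score higher, close to sham, while delayed-dose mice should fall between them and untreated ligated mice. Chance is about one third if all three arms count. As a rough illustration, early dosing might give 0.45 to 0.50 and delayed dosing about 0.40.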